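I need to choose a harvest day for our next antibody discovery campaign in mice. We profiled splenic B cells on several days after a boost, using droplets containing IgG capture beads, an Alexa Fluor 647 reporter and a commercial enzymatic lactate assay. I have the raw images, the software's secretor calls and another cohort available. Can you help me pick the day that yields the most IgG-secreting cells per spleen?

The natural first move is to multiply each day's secretor frequency by its B cell count. That could select the wrong day. In the lactate mix, some B cells destroy the reporter's fluorescence, and their share shifts with time after immunization, from around a tenth to more than half. Your software may be calling them nonsecretors.

Use the next cohort to run each day's live cells with and without the kit, imaging about every ten minutes. Check photobleaching in adjacent empty droplets.

In both old and new images, measure reporter intensity over the entire droplet, since bead ratios can obscure fading. Calculate percentage loss as 100 × (first reading − lowest later reading) / first reading. Flag droplets exceeding the median plus three standard deviations of occupied, kit-free controls, and inspect them for tracking or stitching mistakes.

List the flagged fraction by day and label its IgG unmeasurable. Deleting those cells leaves a biased sample, so compare the remaining secretor frequencies and rates with the kit-free values. If fading is substantial, choose your harvest day using kit-free frequency multiplied by B cell count.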